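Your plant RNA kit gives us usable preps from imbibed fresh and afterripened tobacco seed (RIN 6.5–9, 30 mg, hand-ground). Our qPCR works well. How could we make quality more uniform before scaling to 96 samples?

First sort your existing RINs by treatment and extraction day. Scatter within a treatment points to handling, whereas consistently lower scores in afterripened seed suggest storage or germination stage, which better grinding won't remove. Months of warm, dry storage can lower RIN even in fully germinable seed, probably partly through RNA damage. Tobacco may differ, but if you see that split, aim for uniformity within each seed type.

For handling, standardize the grinding. Tobacco seeds are small enough to escape a pestle, and uneven breakage and brief thawing are the likeliest reasons for scatter among replicates. Blot the imbibed seed, weigh it into tubes rated for cryogenic milling, add two 3 mm steel beads and freeze in liquid nitrogen. Using prechilled adapters, start with two 45 second runs at 25 to 30 Hz, refreezing and reversing the racks between runs. Check a spare tube with a hand lens for whole seeds. If you have no mill, use a chilled mortar for a fixed time, in batches of 8 to 12.

Add lysis buffer, with fresh reducing agent if the protocol calls for it, before the powder thaws, and mix each tube immediately. Seed oil and debris can also make columns behave unevenly, so spin the lysate for 3 to 5 minutes at full speed and transfer the liquid from beneath the fat layer. If lysates are viscous or columns run slowly, drop to 20 mg in the same buffer volume.

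Before scaling up, try 12 preps side by side, covering both seed types at 20 and 30 mg in triplicate, with imbibition time held constant. Choose the input that gives the tightest scores within each type with enough RNA.

For the full set, four batches of 24 are manageable with spin columns, with treatments balanced across batches. A plate format is worthwhile if runs of this size will become routine. Freeze a spare aliquot of each imbibed sample so that one failed prep doesn't mean repeating the experiment.

Since your qPCR already works, a 6.5 needs no re-extraction, and a cutoff of 7 could selectively discard afterripened samples. Amplicons under about 150 bp, equal RNA input and two or three reference genes validated in both seed types should cope with that range.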